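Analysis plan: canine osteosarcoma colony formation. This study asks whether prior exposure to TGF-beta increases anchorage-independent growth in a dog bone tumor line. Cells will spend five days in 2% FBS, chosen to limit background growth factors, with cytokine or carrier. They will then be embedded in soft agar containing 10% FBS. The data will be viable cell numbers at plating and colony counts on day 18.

Both arms will also be prepared in 10% FBS from seeding, because low-serum preculture can suppress colony formation despite full serum in the agar. Evidence for this is limited to one human line, so we will first pilot untreated canine cells after both precultures.

Efficiency will be colonies divided by viable cells plated. We will report cytokine minus carrier efficiency at each serum level. Increases at both will support a broader gain. If exposed cells exceed only the 2% control, we will report a condition-specific increase that may reflect preservation of an existing ability.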